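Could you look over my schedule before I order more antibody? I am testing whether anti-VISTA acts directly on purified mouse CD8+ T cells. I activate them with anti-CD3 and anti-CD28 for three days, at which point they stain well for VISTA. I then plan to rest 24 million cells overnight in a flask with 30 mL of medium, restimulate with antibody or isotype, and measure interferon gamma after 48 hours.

Cut that volume to 8 mL at most. Below roughly 3 × 10⁶ live cells/mL, these blasts lose surface VISTA within a day, so your rest could make a working antibody look inert. Dense cultures keep it for at least three days despite activation.

Use 96-well plates with 6 × 10⁵ cells per 200 µL through both rest and restimulation, feeding by partial medium exchange. Because this threshold comes from only one laboratory, stain untreated parallel wells at dosing and harvest. An unchanged cytokine response is interpretable only if VISTA was present.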